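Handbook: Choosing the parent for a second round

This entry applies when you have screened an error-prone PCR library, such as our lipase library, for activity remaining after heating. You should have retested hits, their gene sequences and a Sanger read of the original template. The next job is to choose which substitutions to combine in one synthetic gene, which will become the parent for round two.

Each hit carries whatever it inherited during library construction, useful or otherwise. A template variant too scarce for Sanger detection can take over during amplification or cloning, then appear in every hit beside different later errors.

1. Sequence about four random clones from the saved, unscreened library, grown with plasmid selection only. These estimate starting frequencies, which the template read cannot do.
2. List all changes and count identical hits once, so that siblings do not inflate the tally. Include silent changes, since these can reveal shared ancestry.
3. Mark substitutions found in both groups as probable background, because they needed no help from the screen to appear.
4. Shortlist the others, favoring those that cluster or make similar chemical changes. Sequence more controls before claiming enrichment, since four miss a variant at 20% frequency about 40% of the time.
5. Test each candidate and any shared substitution singly in a clonally purified, verified parent, using fresh cells. Retry failed candidates with the shared change, as they may depend on it.
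6. Order the gene with confirmed improvements, then check that they work together.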